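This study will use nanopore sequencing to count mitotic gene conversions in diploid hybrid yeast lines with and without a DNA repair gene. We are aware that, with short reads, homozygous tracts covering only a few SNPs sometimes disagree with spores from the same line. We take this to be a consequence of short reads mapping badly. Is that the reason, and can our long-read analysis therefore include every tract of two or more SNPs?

The customary analysis accepts all well-covered, well-mapped runs, but those safeguards do not confirm a small tract. In short-read data from S288c/YJM789, tracts below ten SNPs sometimes contain discordant calls even with unique mapping at about 70x, while those with ten or more reproduce in spores. The fault may lie in genotyping the diploid, or it might involve markers that align poorly in diploids and spores alike. Mapping is thus too uncertain a diagnosis for us to rely on long reads as the cure.

We will adopt ten SNPs provisionally, as it derives from a single hybrid and pipeline, and calibrate it for nanopore calls. About ten shorter tracts and several longer ones will be Sanger sequenced in the relevant diploids and their heterozygous ancestor. Confirmed tracts will be counted individually, and any general reduction of the threshold will require a larger validation set. We will also repeat the strain comparison at two SNPs to see whether its conclusion changes.

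Because the filter removes real small conversions too, each rate will carry its threshold. The primary comparison will use tracts with at least ten SNPs, with unverified shorter ones tabulated as candidates.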